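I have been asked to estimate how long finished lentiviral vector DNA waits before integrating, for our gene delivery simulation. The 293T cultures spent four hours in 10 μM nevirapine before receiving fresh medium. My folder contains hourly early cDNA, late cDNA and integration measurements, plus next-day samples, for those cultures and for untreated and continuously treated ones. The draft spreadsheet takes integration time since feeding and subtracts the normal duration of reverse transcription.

I must first establish when cDNA synthesis actually resumed. It may have barely moved for hours after feeding, and the spreadsheet would charge that delay to integration. I will put all three groups on one untreated scale and compare the pulsed slope with both the untreated initial rise and the continuous-drug background. Unless recovery was prompt, I will drive the integration model with the measured late cDNA curve. Assuming instant release, even with particle decay included, risks supplying DNA too early. Evidence on this is sparse, so our own curves must decide.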